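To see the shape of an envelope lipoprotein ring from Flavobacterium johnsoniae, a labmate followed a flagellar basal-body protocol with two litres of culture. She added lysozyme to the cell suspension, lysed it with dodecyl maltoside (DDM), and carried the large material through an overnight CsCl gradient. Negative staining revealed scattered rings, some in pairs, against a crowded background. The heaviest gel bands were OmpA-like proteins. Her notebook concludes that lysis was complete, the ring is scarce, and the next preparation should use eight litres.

More culture would increase the background along with the rings. Complete lysis does not establish that the wall was fully digested, and these contaminants suggest that it was not. Leftover peptidoglycan can apparently bundle them into particles that follow the rings all the way into the gradient. I would keep the present scale and apply lysozyme to the extracted pellet.

1. Give washed cells 45 minutes on ice in lysis buffer (50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% DDM, nuclease and protease inhibitors).
2. Remove debris with 25 minutes at 10,000 × g and 4 °C, then collect the large particles with 40 minutes at 140,000 × g and 12 °C.
3. Suspend them in digestion buffer (50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme) for 15 minutes at 37 °C.
4. Collect them again at 140,000 × g. This step and the previous one matter most, since the now accessible wall is cut and its proteins are poured off.
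5. Resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, bring to 30% (w/v) CsCl, and band for 17 hours at 215,000 × g in a small swinging-bucket rotor.
6. Wash out the CsCl by diluting fractions in buffer with 500 mM NaCl and 0.5% DDM, pelleting and resuspending.

She should run the original order alongside on half the cells, because the case for changing it is qualitative and timing has not been tested in isolation. Gels and grids will locate the rings, but the main bands need mass spectrometry, as contaminants can match subunits in size. Ideally, a subunit deletion mutant should also lack the rings.

Before describing a double ring, she should examine it in 0.3% lauryldimethylamine oxide. Pairs that separate there may have been artificially stacked.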